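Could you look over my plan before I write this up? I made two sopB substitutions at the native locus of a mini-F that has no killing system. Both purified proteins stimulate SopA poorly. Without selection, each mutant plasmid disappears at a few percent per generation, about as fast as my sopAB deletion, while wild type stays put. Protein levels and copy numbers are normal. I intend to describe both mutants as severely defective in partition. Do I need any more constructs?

Your mutants are already lost about as fast as the deletion. Keeping partition genes beside their centromere can hide defects, so a nearly stable mutant would call for supplying the operon from a separate plasmid. Yours are at the ceiling, with nothing left to unmask, so go ahead with your existing constructs.

Sample replicates early and calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the plasmid-bearing fraction and n counts generations. Report both controls alongside. Before blaming weak stimulation specifically, check DNA binding, SopA binding and self-association.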